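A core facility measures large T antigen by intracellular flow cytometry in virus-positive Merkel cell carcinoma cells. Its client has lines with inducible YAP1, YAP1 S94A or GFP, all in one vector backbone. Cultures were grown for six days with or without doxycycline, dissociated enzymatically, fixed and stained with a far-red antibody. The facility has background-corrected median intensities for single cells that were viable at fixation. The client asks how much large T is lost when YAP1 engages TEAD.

Each induced intensity is the product of the line's starting level, a factor d for doxycycline and induction in general, and a factor specific to the expressed protein. Call that last factor w for wild-type, m for S94A and 1 for GFP.

Dividing by the uninduced intensity removes the starting level. With L = log2(induced/uninduced), the three lines give log2(dw), log2(dm) and log2(d). Subtraction then isolates each protein:

W = L(wild-type) − L(GFP) = log2(w)

M = L(S94A) − L(GFP) = log2(m)

Comparing wild-type directly with S94A yields w/m, which equals w only when m is 1. Losing TEAD binding does not guarantee this. In these cells the mutant can raise large T while wild-type lowers it, so w/m overstates the loss. Hypothetically, w = 0.6 and m = 1.5 would make a 40% loss look like 60%.

Report W and M separately, with two-sided tests across independent cultures. Negative W with zero or positive M supports TEAD dependence. The rise is known chiefly from one line, so estimate it afresh and confirm it by western blot.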